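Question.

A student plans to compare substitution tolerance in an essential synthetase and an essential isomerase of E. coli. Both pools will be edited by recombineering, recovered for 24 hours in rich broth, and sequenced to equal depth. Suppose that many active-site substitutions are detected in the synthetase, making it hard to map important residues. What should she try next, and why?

Model answer. Her assay accepts detectability as evidence of activity. Such evidence overstates function whenever the marker survives at a level of performance too low for the final outcome. Certain mutant mice, for example, still stain for the liver enzyme that activates carbon tetrachloride, yet show no detectable injury from a dose, possibly because they activate too little.

Here reads stand in for the stain, and lasting growth is the outcome. Defective variants can persist through recovery, probably because enzyme capacity exceeds need. Since genes lose them at different speeds, the synthetase may merely be slower, and be wrongly declared more tolerant.

She should expand both libraries overnight and passage them in triplicate for about 15 generations at an OD600 of 0.5 or less. Samples at 0, 5, 10 and 15 generations should show whether dropout has stopped rising. She should score both genes at one endpoint where it has, growing longer if needed, and rebuild any surviving catalytic substitutions individually before calling them functional.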